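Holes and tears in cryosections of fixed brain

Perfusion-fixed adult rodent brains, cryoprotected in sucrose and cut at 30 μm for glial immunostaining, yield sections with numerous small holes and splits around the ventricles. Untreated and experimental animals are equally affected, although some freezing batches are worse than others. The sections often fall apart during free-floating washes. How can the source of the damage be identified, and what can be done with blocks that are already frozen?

This is most likely ice crystal damage from slow freezing or incomplete cryoprotection, since it varies by freezing batch and ignores treatment. Weak fixation comes next, especially as the sections disintegrate in washes, followed by cutting and handling damage.

To separate them, mount a few sections directly from the blade, from both a good and a bad batch, and examine them with a quick Nissl stain. Rounded holes throughout the tissue indicate ice. Soft, fraying tissue suggests underfixation, while enlarged vessels and ventricles suggest excessive perfusion pressure. Parallel cracks point to a cold block, and scratches in a fixed position to a nicked blade. If mounted sections look intact, the washes are responsible. If it remains unclear, cut half of a new brain unfrozen on a vibratome and freeze the other half, since damage in both must precede freezing.

For the next batch, perfuse with fresh 4% paraformaldehyde, at about 5 to 10 mL/min for mice, and postfix overnight at 4°C. Move through 15% and 30% sucrose until the brain sinks in each, then allow another day. Blot it well, embed in OCT and freeze in isopentane at about −40 to −50°C, removing it once solid to avoid cracking. Store it sealed at −80°C.

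Existing holes cannot be repaired, but many blocks will still be usable. Equilibrate them in the cryostat for at least 30 minutes at around −18 to −20°C, fit a new blade and cut at 40 to 50 μm. Collect onto charged or gelatin-coated slides, dry thoroughly, postfix for ten minutes and stain on the slide, allowing longer for antibody penetration. If floating is essential, use mesh inserts and gentle rocking. Thawing in fixative, repeating the sucrose and refreezing may strengthen soft tissue, but try one expendable block first.

Moderately affected sections can support cell counts if damaged areas are excluded by a consistent, blinded rule. Avoid using them for fine process morphology or area coverage.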